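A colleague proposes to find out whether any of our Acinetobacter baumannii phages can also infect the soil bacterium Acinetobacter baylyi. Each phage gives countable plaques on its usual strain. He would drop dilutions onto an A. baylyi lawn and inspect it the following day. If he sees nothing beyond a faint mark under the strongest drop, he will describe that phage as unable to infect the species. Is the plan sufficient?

A phage can reproduce without making plaques. This happens in broth with several phages on A. baumannii clinical isolates, and one phage replicates weakly on A. baylyi while barely marking its lawns. Our phages need not share that ability, but his plan would overlook any that do.

He should add a three-day passage. Each of three tubes receives 6 ml LB, 60 µl of overnight A. baylyi and phage to 10^4 plaque-forming units/ml. The tubes shake at 180 rpm and 37°C and are diluted 1:100 into fresh broth daily. Phage by itself, A. baylyi by itself and phage with its usual strain go through the same routine. He then filters the samples and counts plaques on the usual strain.

Leftover inoculum accounts for about one unit per ml at most. Counts well beyond that and the phage-only tube, with none from bacteria alone, establish replication. Any claim about reduced growth needs separate growth curves. I recommend reporting "no infection detected" only for phages that are lost with A. baylyi while multiplying on their usual strain.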